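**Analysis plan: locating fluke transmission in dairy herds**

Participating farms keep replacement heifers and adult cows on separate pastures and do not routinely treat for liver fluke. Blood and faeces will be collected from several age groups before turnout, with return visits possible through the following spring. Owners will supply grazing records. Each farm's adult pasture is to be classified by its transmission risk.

Most investigators would flag pastures wherever old cows are largely seropositive. However, untreated heifer infections can apparently keep many cows positive for years, so that rule overdiagnoses adult transmission.

We will instead plot numerical antibody levels against age. Moderate, declining levels with few eggs will suggest persistence, while consistently high levels with strong coproantigen and several shedders will suggest reinfection. Because supporting evidence is limited, initially seronegative cows will be retested at housing, with faecal tests in winter. Their seroconversion, after excluding dry-period and other exposures, will implicate the pasture.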